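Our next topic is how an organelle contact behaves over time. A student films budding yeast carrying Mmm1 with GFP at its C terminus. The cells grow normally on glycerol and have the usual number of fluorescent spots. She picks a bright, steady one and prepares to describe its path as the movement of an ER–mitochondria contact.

She first needs to show that a mitochondrion is there. In roughly a fourth of cells, this ER-anchored fusion also gathers away from mitochondria, without detectable ERMES partners, while growth and average counts look fine. Brightness and steadiness are no proof. She should film endogenously tagged Mdm12 or Mdm34 together with a mitochondrial matrix marker. If she keeps Mmm1, she must confirm that her spot adjoins a mitochondrion in every frame, ideally with a second subunit present. That frequency is only a rough guide, so she should also score it in her own strain.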